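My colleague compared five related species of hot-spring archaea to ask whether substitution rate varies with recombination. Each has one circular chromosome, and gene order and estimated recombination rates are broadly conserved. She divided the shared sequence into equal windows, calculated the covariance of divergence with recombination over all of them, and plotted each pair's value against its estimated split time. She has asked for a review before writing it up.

A hasty whole-chromosome result can give the wrong sign for the interior when a linear chromosome has rapidly diverging, highly recombining ends. In that setting, keeping only the middle half can expose a negative relationship beneath a positive one. These chromosomes are circular, however. The first and last coordinates merely mark where the assembly was opened, so discarding the outer quarters would remove an arbitrary arc. Her use of every window is right.

She should go ahead and fit the line. Its slope estimates 2·Cov(k, r), where k is substitution rate and r is recombination rate, as long as ancestral diversity contributes similarly at each split. Covariance was also a good choice, since the denominator of a correlation grows as divergence spreads out over time.

For error bars, she should draw one set of genomic blocks per bootstrap replicate and apply it to every pair, because pairs spanning the same node largely repeat one another. Evidence on the direction of this relationship varies between labs, so she should check the sign against those error bars and describe any selective explanation as an interpretation.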